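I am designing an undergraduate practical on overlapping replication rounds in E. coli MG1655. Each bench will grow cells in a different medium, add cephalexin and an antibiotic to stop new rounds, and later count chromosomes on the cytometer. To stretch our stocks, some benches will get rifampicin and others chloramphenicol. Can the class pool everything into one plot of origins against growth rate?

Pooling could make an antibiotic effect look like a growth effect. Chloramphenicol, which seems to let initiation run on longer, can give MG1655 counts about a quarter above rifampicin's, with tidy peaks in both. Labs get differing results, so rehearse with your own cells. Split three exponential cultures between rifampicin (300 µg/ml) and chloramphenicol (200 µg/ml), each with cephalexin (36 µg/ml), and compare mean counts after at least four hours at 37 °C. Unless they match, check that rifampicin completes runout in every medium, issue it to every bench, and name it on the plot.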